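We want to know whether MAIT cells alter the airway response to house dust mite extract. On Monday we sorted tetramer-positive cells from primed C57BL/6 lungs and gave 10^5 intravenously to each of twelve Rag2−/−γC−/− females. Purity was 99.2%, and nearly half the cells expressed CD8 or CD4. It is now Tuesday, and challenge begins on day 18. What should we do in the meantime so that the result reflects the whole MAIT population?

Tomorrow, give anti-CD4 and anti-CD8, 0.1 mg of each intraperitoneally, and repeat just once on Saturday or Sunday. Otherwise, stray conventional T cells may grow to roughly a tenth of the graft. You might expect this to cost you half your MAIT population, but after expansion its frequency should be only slightly altered, with CD4+, CD8+ and double-negative cells in near-normal proportions. Keep day 18, and add antibody-only hosts. Since modest subset shifts remain possible, leave a few recipients untreated and compare their lung MAIT numbers and profiles.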